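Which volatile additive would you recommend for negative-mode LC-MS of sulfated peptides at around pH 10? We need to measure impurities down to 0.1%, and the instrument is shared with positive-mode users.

I'd use ammonium hydroxide. Start with about 10 mM in both water and acetonitrile, which puts the aqueous phase a little above pH 10. Sulfated peptides ionize well in negative mode without a stronger amine, and ammonia flushes out readily. Avoid triethylamine, diisopropylethylamine and piperidine, which linger and suppress positive-mode signals.

If retention drifts or peaks tail, use 5 to 10 mM ammonium acetate adjusted to pH 10 with ammonia, accepting some signal loss. Use a high-pH-rated hybrid C18 at about 30 °C, starting at 2% acetonitrile. If highly sulfated peptides aren't retained, try HILIC with ammonium acetate. Make eluents fresh daily from LC-MS-grade reagent in suitable plastic bottles, since ammonia evaporates and leaches sodium from glass.

At 0.1%, the main trap is in-source loss of sulfur trioxide (79.957 Da), which mimics a desulfated impurity. Keep the cone voltage and source temperature low, and separate the two chromatographically, because a source fragment coelutes exactly with its parent. Confirm sensitivity with a 0.1% spike of the unsulfated peptide, aiming for a signal-to-noise ratio of at least 10, and run a blank afterward. Response varies with sulfation, so quantify against standards or UV where possible.

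Before handing the instrument back, flush with water and acetonitrile, and check beforehand that its rotor seals tolerate pH 10, as Vespel is marginal there.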